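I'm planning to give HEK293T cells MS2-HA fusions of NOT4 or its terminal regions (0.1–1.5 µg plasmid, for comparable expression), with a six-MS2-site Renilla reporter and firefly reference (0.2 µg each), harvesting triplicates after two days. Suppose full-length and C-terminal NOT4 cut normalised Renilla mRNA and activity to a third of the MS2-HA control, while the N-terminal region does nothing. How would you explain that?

The MS2 coat protein brings each fusion to the six hairpins in the Renilla transcript, so the assay asks what each part of NOT4 does when held on an mRNA. Since mRNA and activity both fall to a third, activity per remaining transcript is about unchanged. Loss of mRNA is enough to explain the result, without substantial additional translational repression.

One possibility is that overexpressed NOT4 acts without tethering, by binding RNA nonspecifically or disturbing expression generally. Effects shared by both reporters largely cancel on normalisation to firefly, so this would require a threefold preference for Renilla unrelated to its hairpins. That is much less likely than action through six high-affinity binding sites. The N-terminal region, which contains the RING and recognised RNA-binding domains, is also inactive at comparable expression, arguing against indiscriminate RNA binding or simple protein burden. A Renilla reporter lacking MS2 sites would confirm the dependence on tethering.

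The differing plasmid amounts could also affect transfection or promoter competition. However, both reporters experience the same mixture, and topping up with empty vector keeps total DNA constant. This is unlikely to produce a selective threefold fall with exactly the two constructs that share the C-terminal region.

The likeliest explanation is that tethered NOT4 promotes decay of the bound mRNA through its C-terminal region, most plausibly by recruiting the CCR4–NOT deadenylase complex, with poly(A) shortening followed by decapping and degradation. The C-terminal region is sufficient, while the N-terminal region, including its ubiquitin ligase domain, is neither sufficient nor required in this assay. Its inactivity does not exclude a role in selecting natural targets, a step that tethering bypasses. A reporter half-life measurement and co-immunoprecipitation of CCR4–NOT subunits with the C-terminal fragment would directly test the proposed mechanism.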